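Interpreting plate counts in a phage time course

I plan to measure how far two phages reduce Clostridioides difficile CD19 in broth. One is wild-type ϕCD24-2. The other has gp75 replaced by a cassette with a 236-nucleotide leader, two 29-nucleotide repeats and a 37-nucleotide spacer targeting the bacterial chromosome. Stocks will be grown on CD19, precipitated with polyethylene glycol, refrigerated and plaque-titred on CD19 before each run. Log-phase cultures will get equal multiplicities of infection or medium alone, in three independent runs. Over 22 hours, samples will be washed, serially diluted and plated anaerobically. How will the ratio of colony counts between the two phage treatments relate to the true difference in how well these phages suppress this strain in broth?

If I imagine getting the wrong ratio despite a healthy medium-only control, I first suspect killing after sampling, which that control cannot reveal. Free phage carried onto the agar could destroy cells that were alive in the broth. To distort the comparison, this would have to remove a substantial share of colonies, and do so unequally between treatments. Washing and serial dilution remove most free phage, so I expect little effect except perhaps on the least diluted plates, where counts would fail to scale with dilution. Already infected cells will survive washing and then die, but they are reasonably counted as killed.

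Next I wonder whether equal plaque titres mean equal doses. The engineered phage targets its own propagation host, which could reduce its plaquing efficiency or favour variants that have lost the spacer by recombination between the repeats. Fresh titration corrects for decay in storage but would miss those changes. However, the spacer attacks the chromosome of a cell that lytic infection will destroy anyway, and the phage can still replicate provided it lacks the target. Repeats of 29 nucleotides are also poor recombination substrates. I would not expect either effect to dominate, and similar plaque appearance plus a PCR across the cassette would be adequate reassurance.

Finally, this is a temperate phage, so lysogens or resistant cells may grow back and bring the two curves together. Those cells really are alive in the broth, however, so counting them correctly records a failure of suppression.

I therefore expect the colony ratio to track the true difference in viable bacteria at each sampling time, within ordinary plating error. Tenfold fewer colonies with the engineered phage would mean about tenfold fewer survivors. I would compare the depth of the decline and the timing of regrowth, since the 22-hour counts alone could miss a real early advantage.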